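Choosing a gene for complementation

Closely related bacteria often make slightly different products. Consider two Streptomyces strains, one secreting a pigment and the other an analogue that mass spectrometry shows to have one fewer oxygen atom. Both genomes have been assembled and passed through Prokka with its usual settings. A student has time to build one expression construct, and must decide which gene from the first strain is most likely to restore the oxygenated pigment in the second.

The choice depends on knowing what the second strain really lacks. Establish this by running both nucleotide FASTA files, without annotations, through antiSMASH using `--genefinding-tool prodigal`, and then aligning the clusters by protein similarity and gene order.

Reusing the Prokka files could misdirect the whole project. Prokka ordinarily deletes a coding prediction that collides with an RNA prediction, even an unconvincing tRNA on the other strand, and antiSMASH accepts the shortened list. Should the casualty be an oxygenase, the error would explain the chemistry beautifully, and the student would spend weeks supplying a gene the strain already has.

Before ordering primers, therefore, use each candidate protein as a tblastn query against the second genome and examine its expected location. Favour a plausible enzyme whose gene is absent or disrupted in the DNA itself. A complete reading frame in the conserved position counts as present, with any overlapping tRNA noted as an annotation conflict. An intact frame does not guarantee active protein, however, so if every candidate is intact, investigate expression and amino acid substitutions before committing to a construct.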